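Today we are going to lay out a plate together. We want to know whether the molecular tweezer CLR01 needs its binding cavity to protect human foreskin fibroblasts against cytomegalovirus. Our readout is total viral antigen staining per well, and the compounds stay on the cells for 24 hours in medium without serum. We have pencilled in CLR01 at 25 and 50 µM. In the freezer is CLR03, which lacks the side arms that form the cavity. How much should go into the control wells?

Measure how much CLR03 your cells can tolerate before you assign it a single well. Take uninfected fibroblasts at the same density, in the same medium, for the same 24 hours, and titrate both compounds, placing several doses between 15 and 50 µM. Run MTT, and count nuclei as well, because MTT reports metabolism. Decide in advance what passes, say 90% of vehicle, and give each compound its own upper limit.

Why not just use 25 and 50? Removing a molecule's binding arms does not necessarily make it gentle. In this setting you should expect CLR01 viability to stay flat through 50 µM and CLR03 viability to slip above about 16.7. Damaged monolayers make less antigen, so your control appears antiviral. The ratio you calculate is roughly the fraction of signal left by CLR01 divided by the fraction of cells left by CLR03. Imagine those are 0.4 and 0.8. A true 60% inhibition now reads as 50%.

So make your specificity comparison at equal doses that both compounds pass. With no pilot, choose 5 and 15 µM, which means adding CLR01 wells to our sketch. Keep 25 and 50 µM CLR01, but judge them against vehicle, with a viability plate alongside. You cannot borrow 15 µM CLR03 as their matched control. If protection appears only up there, write that cavity dependence has not been tested.

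When you read the plate, check that CLR03 looks like vehicle in both nuclei and antigen. If both are down, reduce the dose. Expressing antigen per cell will not undo stress in the survivors. And please resist cushioning the cells with serum, because 20% fetal calf serum shuts off CLR01's antiviral action.

Finally, our provisional limit has slender support, and the mechanism is unknown. Regard 25 to 30 µM as doubtful until you have measured it. Titrate again for any new cells, medium, duration or batch, and if CLR03 passes everywhere, match every dose.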